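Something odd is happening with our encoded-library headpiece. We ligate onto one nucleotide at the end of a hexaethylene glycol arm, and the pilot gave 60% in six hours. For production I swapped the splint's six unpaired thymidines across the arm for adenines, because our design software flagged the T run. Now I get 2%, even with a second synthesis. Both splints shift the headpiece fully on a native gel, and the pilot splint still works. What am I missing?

The adenines are very likely the problem, so go back to thymidines, ideally just two. Hexaethylene glycol typically spans about 19 Å and reaches under 25 Å fully stretched, while six stacked bases span about 29 Å. Thymidines stack weakly and can loop out the extra length, whereas adenines stack into a stiff segment that can hold the junction beyond your terminal nucleotide's reach. That mechanism is inferred, but a failed second synthesis and a working pilot splint point firmly to the sequence.

The native gel only shows that the long pairing region anneals. It cannot tell you whether that single nucleotide is seated. The software flag is probably a generic homopolymer warning, and six thymidines are routine to synthesize.

The other possibility is that the swap changed the pairing. Check that the base opposite the tethered nucleotide survived the edit, particularly if that nucleotide is an adenine that paired with the last thymidine of the run. Also check whether the new adenines can pair with nearby thymidines in the headpiece or tag, shifting the register or forming a hairpin. Restoring the pilot sequence fixes these too.

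Two thymidines match the arm's span, so they should beat 60% and also clear the software flag. The best length may vary with the junction, so before committing material, compare two, three and four with your pilot six, sampling at two, six and 20 hours by denaturing PAGE or LC-MS. Should you need to keep the longer loop but break the run, try interrupting it with a cytosine or using abasic spacers, and validate that at pilot scale. A species 329 Da heavier than the phosphorylated strand is the adenylated intermediate, which means the ligase starts but cannot seal. In that case, lower ATP to 33 µM or less, keeping it in excess over substrate, and use T4 DNA ligase in slight molar excess over the headpiece.

For production, keep the concentrations you validated at pilot scale, test the new splint lot on a small aliquot, and run overnight if conversion is still climbing at six hours.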